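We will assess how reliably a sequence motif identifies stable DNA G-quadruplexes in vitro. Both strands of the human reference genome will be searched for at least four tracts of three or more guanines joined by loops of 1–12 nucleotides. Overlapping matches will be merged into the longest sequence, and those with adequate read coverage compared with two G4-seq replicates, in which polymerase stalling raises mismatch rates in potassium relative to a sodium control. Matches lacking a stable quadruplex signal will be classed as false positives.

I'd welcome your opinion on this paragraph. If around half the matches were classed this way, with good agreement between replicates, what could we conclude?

You could conclude that this motif alone is an unreliable predictor of stable quadruplex formation in vitro: only about half of its adequately covered matches give a stable signal under G4-seq conditions.

The comparison supports that reading. The sodium control accounts for ordinary sequence-dependent errors, the coverage filter keeps missing data from being counted as failure to fold, and merging prevents overlapping matches from being counted repeatedly. Agreement between replicates makes random noise an unlikely explanation for so many negatives.

One might ask whether allowing 12-nucleotide loops inflates the fraction. Long loops generally destabilise quadruplexes, so a seven-nucleotide limit would probably give fewer false positives, while missing some real structures. That would matter if you claimed the figure for every quadruplex motif. Here, however, the stated motif is the thing being tested, and any poorly folding sequences it admits are precisely the false positives you set out to count.

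The paragraph is sound. Report the result as a positive predictive value of about 50% for this motif, with loops of 1–12 nucleotides, against G4-seq.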